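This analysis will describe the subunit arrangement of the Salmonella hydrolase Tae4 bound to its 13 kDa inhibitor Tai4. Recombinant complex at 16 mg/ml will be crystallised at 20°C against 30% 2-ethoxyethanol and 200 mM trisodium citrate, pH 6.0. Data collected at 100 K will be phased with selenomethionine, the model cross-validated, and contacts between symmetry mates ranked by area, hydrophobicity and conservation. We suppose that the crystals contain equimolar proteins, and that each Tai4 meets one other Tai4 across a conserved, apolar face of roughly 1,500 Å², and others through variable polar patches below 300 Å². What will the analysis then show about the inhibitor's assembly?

Let's imagine we report a Tai4 dimer and it turns out to be wrong, despite good maps and cross-validation. Where would we have slipped? Those checks tell us where the atoms sit in the crystal, but they can't tell us which contacts survive when it dissolves. The vulnerable step is promoting a crystal neighbour to a biological partner, since concentrated protein in precipitant has to touch something.

So what would packing need to have done? It would have to produce an apolar face of roughly 1,500 Å², over five times the size of any other contact between inhibitors, and place it on conserved residues. That is a substantial part of a 13 kDa protein's surface, even if the figure counts both partners. Large packing contacts do occur, but size, hydrophobicity and conservation rarely all agree by accident. Our small, variable, polar patches show what ordinary packing looks like in this same crystal.

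Could the 30% ethoxyethanol have created the pairing? An organic cosolvent generally weakens hydrophobic association, and although citrate and high protein concentration favour contacts, neither explains the conservation. We would also need a soluble monomer that normally leaves this large greasy face exposed. It might belong to another partner, but the obvious one, Tae4, is already present in equal amount. That explanation is unlikely too.

The analysis will therefore identify Tai4 as a homodimer built on the large conserved face, with the small patches assigned to lattice packing. With one Tae4 bound per Tai4, we get a heterotetramer of two enzymes on an inhibitor dimer. Light scattering could confirm the mass in solution, and the structure gives us no dissociation constant, but the dimer is the well-supported assignment.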